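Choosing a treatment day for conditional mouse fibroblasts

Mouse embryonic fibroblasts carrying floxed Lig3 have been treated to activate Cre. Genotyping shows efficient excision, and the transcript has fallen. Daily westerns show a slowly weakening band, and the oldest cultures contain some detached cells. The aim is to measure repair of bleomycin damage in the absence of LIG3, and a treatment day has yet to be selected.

The customary rule is to wait until the band disappears, but a blot can greatly overstate function, and cells may die first. In chicken DT40 cells, extract ligation collapses by days 2 to 3 with the band still present, and apoptosis follows around day 4. This unexplained mismatch comes from one system and one antibody, and results elsewhere are mixed. Test it in your fibroblasts as follows.

1. Collect induced and control cells daily through day 5, including day 3.5, and continue if necessary. Score apoptosis at every harvest, including floating cells.
2. Make whole-cell extracts by three freeze-thaw cycles in hypotonic buffer, extraction with 500 mM KCl, clarification, and dialysis.
3. Combine 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Hold at 25°C for one hour.
4. Remove protein and resolve on agarose. Divide the signal in circles, dimers, and multimers by that signal plus linear substrate. Read residual activity from a control dilution curve.
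5. Check specificity with ligase-deficient extracts. LIG3 dominates this reaction in DT40, making immunoprecipitation unnecessary, but mouse extracts need their own validation.
6. Confirm that raising depleted extract from 0.5 to 5 µg gives no joining. About 5 ng of purified LIG3 should restore it. If it does not, suspect inhibitors or spoiled extract. Cross-check by nick ligation of labeled oligo(dT) annealed to poly(dA).
7. Apply bleomycin after activity reaches its minimum and before apoptosis climbs, regardless of any remaining band. This decision matters most.

Cells yielding inactive extracts may still repair normally through LIG4 and LIG1, so disable canonical end joining if the alternative pathway is your interest. Small late defects may reflect apoptosis, while trace LIG3 may conceal a requirement. Confirm either outcome in null cells kept viable by a different ligase directed to mitochondria.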